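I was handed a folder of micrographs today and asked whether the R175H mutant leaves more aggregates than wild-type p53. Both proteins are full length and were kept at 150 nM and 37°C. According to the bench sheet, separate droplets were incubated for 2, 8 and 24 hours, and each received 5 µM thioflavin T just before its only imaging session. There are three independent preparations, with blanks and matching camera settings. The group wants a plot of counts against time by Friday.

Images like these come from two events: protein assembles into particles, and dye binds to those particles and lights them up. I need to know whether the two overlapped, because thioflavin T in a growing sample can change how much forms. For dilute full-length p53, 10 µM is enough to hold aggregation back. Had these been repeated pictures of one droplet, I would want about 1 µM dye and a comparison with a droplet grown without it, both stained equally at the end.

Here, though, every time point has its own droplet, and the dye went in only when its incubation was over. Even the 24-hour sample did its growing unstained. That makes 5 µM an ordinary endpoint stain, and its roughly 30-fold excess over protein gives me no reason to repeat anything.

I will set one detection threshold from the blanks, count particles per unit area, and average the fields within each preparation. Then I will plot mutant and wild type against time, treating the preparations as my replicates.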